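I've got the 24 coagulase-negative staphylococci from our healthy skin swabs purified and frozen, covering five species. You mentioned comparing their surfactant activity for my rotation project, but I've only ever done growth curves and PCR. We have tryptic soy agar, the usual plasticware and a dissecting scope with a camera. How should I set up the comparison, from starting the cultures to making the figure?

I'd measure how far drops of culture supernatant spread on Parafilm. Surfactants flatten and widen the drops, which your scope can record, and you only need to add tryptic soy broth and SDS. Allow two weeks, and work at BSL-2 unless your local assessment says otherwise.

1. Practice with twofold dilutions of SDS in broth, from 0.5% downward, until repeat drop diameters agree within about 5%.
2. Streak the isolates on tryptic soy agar and incubate overnight at 37°C. Start an overnight broth from one colony of each.
3. Dilute to OD600 0.05 in 3 mL broth and shake for 24 hours. The main staphylococcal surfactants, phenol-soluble modulins, accumulate at high cell density.
4. Record final OD, spin 1 mL at 10,000 g for five minutes, and collect the supernatant into coded tubes. Test it that day without filtering, since these peptides stick to surfaces.
5. Place three 10 µL drops per sample on flat, unstretched Parafilm. Include SDS and sterile broth on every sheet, because broth alone spreads more than water.
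6. Photograph from above after five minutes at fixed magnification, with a ruler in view. Work in small, covered batches to limit evaporation.
7. Measure diameters in Fiji, average the three drops, and divide by the broth value. Repeat from fresh colonies on three separate days, giving three biological replicates.
8. Plot relative diameter for each isolate, grouped by species, showing the three daily values, their mean and a line at 1. Add representative photographs, and check whether low values simply track poor growth. Use isolate means for species comparisons, which will be exploratory with about five isolates each.

To compare activity on agar too, grow 5 µL spots overnight on duplicate plates and mist one set with mineral oil, using a borrowed airbrush in a biosafety cabinet. Halos alone can misrank staphylococci, possibly because poorly soluble modulins stay near the colony. So also vortex each unsprayed colony in 500 µL water and compare 20 µL drops with water on Parafilm, which needs no movement across agar. Plot spreading against halo width, since a strain with a smaller halo can have the most active extract.

If everything resembles broth, try the more sensitive oil spreading test: add 10 µL supernatant to 20 µL mineral oil floating in a dish of water and measure the clearing. Some isolates may be true negatives, so keep them in the figure.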